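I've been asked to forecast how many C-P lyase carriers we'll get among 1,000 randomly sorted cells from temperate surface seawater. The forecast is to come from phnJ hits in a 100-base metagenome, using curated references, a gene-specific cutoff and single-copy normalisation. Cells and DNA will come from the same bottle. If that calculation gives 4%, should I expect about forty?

Most people would ask about patchiness in the water, but sharing a bottle answers that.

What bothers me is equating one tag with one kind of cell in a community nobody has fully catalogued. Tags earn their reputations in limited company, and elsewhere they gather extra members. Atoh1-CreERT2 identifies Merkel touch cells in mouse skin, for example, while in oral tissue those can be a minority of the cells it labels.

My extra members would probably be reads from other proteins that resemble PhnJ over a short span. They'd raise the forecast without putting a single carrier in our plates.

Forty may therefore be far too hopeful. Surface phnJ can come out around tenfold above its essential partner phnI despite these precautions, and the two can trend oppositely, so a handful is plausible. I can't treat ten as a correction factor, though. I'll estimate prevalence separately from phnI, phnJ and phnM, allowing for length and copies, and compare their levels, lineages and trends across any related samples. If they conflict, I'll show all three and plan the sort around the lower estimates with credible taxonomy.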